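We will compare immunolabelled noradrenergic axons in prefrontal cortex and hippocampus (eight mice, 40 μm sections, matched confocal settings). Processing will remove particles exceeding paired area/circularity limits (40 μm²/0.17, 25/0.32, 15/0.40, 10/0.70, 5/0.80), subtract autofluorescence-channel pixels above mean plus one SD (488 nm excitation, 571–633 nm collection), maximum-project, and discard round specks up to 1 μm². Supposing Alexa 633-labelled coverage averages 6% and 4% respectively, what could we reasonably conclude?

The comparison depends on whether the clean-up spares axons. The particle filters remove objects that are both large and compact, whereas axons are long and thin. A fibre 1 μm wide and 40 μm long has a circularity of roughly 0.07, well under the 0.17 limit, and shorter fragments face more lenient limits. Alexa 633 is barely excited at 488 nm and emits mostly above 633 nm, so it will not appreciably enter the autofluorescence mask.

The speck filter may remove some isolated varicosities, and the mask will clip fibres where they overlap autofluorescent material. These should be small losses, applied by the same rules in both regions. To create the observed gap from equal coverage, processing would have to remove an extra third of the hippocampal signal, and nothing here suggests that.

Provided the difference is consistent across the eight mice in a paired comparison, you can conclude that noradrenergic axon coverage is about 1.5 times as high in the sampled prefrontal cortex as in the sampled hippocampus, a difference of two percentage points of projected area.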